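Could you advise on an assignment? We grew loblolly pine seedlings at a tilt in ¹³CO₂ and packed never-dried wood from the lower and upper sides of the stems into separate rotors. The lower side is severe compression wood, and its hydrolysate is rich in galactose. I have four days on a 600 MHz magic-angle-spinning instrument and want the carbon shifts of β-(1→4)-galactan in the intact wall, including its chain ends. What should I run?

The usual choice, fast-recycled direct-polarisation INADEQUATE, needs mobile galactan. In compression wood, even never dried, galactan is relatively immobile and disordered, so you would get broad, partial assignments overlapping cellulose.

Instead, record identical cross-polarisation proton-driven spin diffusion spectra of both rotors, with 30 ms mixing to keep transfer mostly within residues. Extract galactose C4 slices at 78.5 ppm (4-linked) and 69.5 ppm (terminal). At each, calculate compression slice − k × upper-side slice, initially matching cellulose at 89 ppm. Assign each residue from the peaks that hold their positions as you vary k.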